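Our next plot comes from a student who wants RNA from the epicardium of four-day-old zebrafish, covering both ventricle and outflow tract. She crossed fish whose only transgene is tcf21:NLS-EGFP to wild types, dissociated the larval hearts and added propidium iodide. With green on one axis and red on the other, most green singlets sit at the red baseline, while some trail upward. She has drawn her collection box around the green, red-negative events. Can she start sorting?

The red signal here comes from propidium iodide, and these fish have no myocardial reporter. A green cell that turns red has a damaged membrane, which is a good reason to leave it out of an RNA sample.

You would hesitate over a similar plot if the larvae also carried myl7:mCherry-CAAX. In those hearts, part of the ventricular epicardium shows faint mCherry. Rejecting red events then removes real ventricular cells and probably gives the outflow tract too much weight, so you would locate the double-positive cells under the confocal before deciding their fate. Her fish make no mCherry, and that route to losing ventricular cells is closed.

So yes, she can start. She should place the boundaries with unstained and single-color controls, exclude debris and doublets, and collect the EGFP-positive, dye-negative cells exactly as drawn. Afterward she can run the usual purity check, looking for enrichment of postnb, wt1a and aldh1a2 and little sarcomeric RNA. The red tail goes to waste, and it calls for no extra imaging.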